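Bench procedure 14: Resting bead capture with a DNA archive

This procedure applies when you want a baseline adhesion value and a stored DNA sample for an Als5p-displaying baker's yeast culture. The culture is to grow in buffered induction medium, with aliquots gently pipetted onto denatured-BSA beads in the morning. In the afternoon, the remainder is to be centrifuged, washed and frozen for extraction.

1. Run the morning assay as usual. Pelleting and gently resuspending Als5p yeast before an assay raises initial adhesion and aggregation about 1.7-fold, but these aliquots come directly from the growing culture.
2. Record the reading without adjustment. The afternoon spin comes after the measurement, so nothing it does to the cells can affect that value.
3. Pellet, wash and freeze the remainder normally, because those cells supply only DNA. File the morning reading with the sample as its baseline adhesion.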